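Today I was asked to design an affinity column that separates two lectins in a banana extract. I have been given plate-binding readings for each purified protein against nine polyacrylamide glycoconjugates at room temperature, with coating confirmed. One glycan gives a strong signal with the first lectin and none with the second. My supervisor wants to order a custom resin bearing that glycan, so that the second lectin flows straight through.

The whole separation rests on that blank. My second lectin might bind the same glycan presented differently, including on resin, since confirmed coating doesn't establish access. Evidence on how often this happens is slim, so I'll check before ordering.

I'll titrate both lectins on albumin and polyacrylamide conjugates together, at room temperature and 4°C, subtracting each bare carrier. I'll also try cells engineered to display the glycan, alongside empty-vector controls. Specific binding by the second lectin on either carrier means choosing another glycan. If it stays negative throughout with working controls, I'll pilot a small column.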